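A dense web of connections in a brain scan looks like a richly connected brain. But when the software is allowed only a few networks, it probably squeezes distinct signals together, and some of those connections are its own creation.

Microbiologists face something similar when an isotope effect, supposedly a constant, changes with how heavily they label the water, probably because their model misses some oxygen exchange. In both cases, an assumption seems to resurface as a finding.

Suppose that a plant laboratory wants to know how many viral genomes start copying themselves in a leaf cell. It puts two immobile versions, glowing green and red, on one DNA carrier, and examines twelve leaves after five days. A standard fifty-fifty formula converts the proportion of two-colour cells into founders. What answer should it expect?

Here the assumption is the even split, and the finding is the founder count. When one colour is uncommon, two-colour cells are uncommon too, so the count will be too low and the cell will seem more restrictive than it is.

Travelling together does not make the versions equally successful. Green can supply just 13–32% of founders, and the estimate can fall by half. Indeed, 30% two-colour cells means 1.2 founders with even shares, but 3.6 with a one-in-ten minority. The laboratory should count green-only (G), red-only (R) and two-colour (B) cells separately. Green founders then average ln(1 + B/R) and red ones ln(1 + B/G), which gives both the total and the split.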